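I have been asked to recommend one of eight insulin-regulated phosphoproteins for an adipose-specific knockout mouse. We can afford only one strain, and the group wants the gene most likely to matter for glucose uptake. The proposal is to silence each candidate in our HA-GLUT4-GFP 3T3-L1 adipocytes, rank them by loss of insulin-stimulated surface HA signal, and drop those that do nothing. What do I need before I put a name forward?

A quick ranking could eliminate the very gene that deserves the mouse. In one 3T3-L1 reporter line at least, siRNA responses are generally weaker than those of endogenous GLUT4 and barely track them, so even the order could be wrong. That line has modest overexpression, normal fractionation and normal Akt inhibitor sensitivity, so similar credentials would not clear ours.

I need the ranking from parental adipocytes. I will transfect all eight alongside non-targeting siRNA, starve for 2 h, and give 0, 0.5 or 100 nM insulin for 20 min. Live staining with LM048 in the cold will give me endogenous surface GLUT4. I also need total GLUT4, since a gene that maintains the protein and a gene that moves it would lead to different mouse projects.

If the group wants reporter data too, I will first see whether Rab10 and Trarg1 knockdowns lower surface/total as much there as in parental cells. Even then, I would retest any negative that cost a candidate its place.

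My recommendation will come from the parental surface and total measurements.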